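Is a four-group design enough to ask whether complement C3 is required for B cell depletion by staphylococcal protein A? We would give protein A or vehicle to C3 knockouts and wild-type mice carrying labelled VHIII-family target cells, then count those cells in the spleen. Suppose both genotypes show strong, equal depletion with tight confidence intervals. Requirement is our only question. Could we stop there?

The natural first move is to compare vehicle-normalised depletion between genotypes, and here that is all you need. For each treated mouse, calculate 1 − (target recovery / mean target recovery in vehicle mice of that genotype). Then show the difference between genotypes with its confidence interval.

Extra work becomes necessary when a knockout responds weakly. Protein A must bind circulating IgG to deplete its targets. Mice missing another complement protein, C1q, deplete about half as well as wild types, yet respond fully once given human polyclonal IgG. Faced with a deficit like that, you would compare IgG amounts and subclasses, and supply the same IgG to both genotypes if they differed.

Your supposed result leaves no deficit to explain. Whatever antibodies those animals carry, full depletion would have occurred without C3, which answers your question. It also fits the known behaviour of C3-deficient mice, which deplete normally.

So if the responses are equal, skip the serum assays and supplementation groups, and report that C3 is not required under your conditions.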